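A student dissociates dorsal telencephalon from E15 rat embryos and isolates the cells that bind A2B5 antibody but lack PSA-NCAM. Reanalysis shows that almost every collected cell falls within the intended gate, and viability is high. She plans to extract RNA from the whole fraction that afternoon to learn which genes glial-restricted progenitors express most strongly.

**1. What would a profile made that afternoon get wrong?**

It would attribute neuronal transcripts to progenitors. Around four in five cells with this phenotype in this tissue are postmitotic neurons, which a βIII-tubulin stain would reveal. They truly belong within the gate, so sorting more strictly leaves them in.

**2. How should she obtain a clean population?**

She should culture the fraction for about seven days on fibronectin/laminin, using serum-free DMEM/F12, N2-type supplements and 10 ng/mL bFGF. She should passage twice, discarding nonadherent cells. Progenitors attach and multiply, whereas neurons die or wash away. The medium matters, since serum induces astrocytes and PDGF-AA in place of bFGF preserves neurons while progenitors vanish.

**3. What must she check, and what can she claim?**

Before lysis, she should score 300 cells in a companion well. If none has βIII-tubulin, contamination is below roughly 1% at 95% confidence. Differentiation tests should yield oligodendrocytes and astrocytes without neurons. Her profile then describes culture-expanded progenitors, whose expression may differ from that in the embryo.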